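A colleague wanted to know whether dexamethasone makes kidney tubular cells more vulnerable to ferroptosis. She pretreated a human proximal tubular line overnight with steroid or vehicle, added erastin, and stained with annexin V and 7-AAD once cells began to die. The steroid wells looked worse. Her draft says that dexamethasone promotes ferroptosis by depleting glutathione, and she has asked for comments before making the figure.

The draft assumes that the controls will, at most, catch up. They may overtake. Dexamethasone lowers glutathione, but it also induces ferritin through its receptor and reduces the labile iron that drives lipid peroxidation. Excess death at 16 hours can therefore give way to protection by 24 hours.

She should keep pretreatment fixed and harvest parallel wells from first death until most controls have died. For each replicate and harvest, she should divide the double-negative fraction with steroid plus erastin by that with vehicle plus erastin. A ratio below 1 means sensitization, and one above 1 means protection. Claiming reversal requires both, along with a treatment-by-time interaction.

Ferritin heavy chain and labile iron belong beside her glutathione measurements, early and late, with steroid-only controls. Any late protection needs confirmation by LDH release and C11-BODIPY oxidation, and ferrostatin-1 and deferoxamine should rescue the death.

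Evidence for reversal comes from one cell line, and the iron explanation is correlative. Ferritin knockdown would test it. For now, her conclusion applies only to the hour she sampled.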